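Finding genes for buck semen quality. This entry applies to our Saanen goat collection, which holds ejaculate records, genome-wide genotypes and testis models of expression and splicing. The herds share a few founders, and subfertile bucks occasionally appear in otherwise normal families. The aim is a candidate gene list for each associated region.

1. Run mixed-model scans coded 0/1/2, 1/0/0 and 0/0/1, because additive coding weakens effects confined to homozygotes.
2. Keep each variant's better recessive result, reversing 1/0/0 signs so that alleles align.
3. Where recessive peaks win, enter those unthresholded statistics into S-PrediXcan and coloc.abf. Dosage-trained models still apply, because an allele can affect RNA additively and fertility recessively.
4. Require PP.H4 above 0.8 for significant genes, and check inflation outside peaks, because picking a coding exaggerates significance and this approximation is only lightly tested.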